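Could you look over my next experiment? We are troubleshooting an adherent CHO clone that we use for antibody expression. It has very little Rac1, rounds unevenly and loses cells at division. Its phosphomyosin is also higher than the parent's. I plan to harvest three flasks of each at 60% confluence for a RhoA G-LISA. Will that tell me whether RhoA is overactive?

Those flasks alone could miss it. Rac1 deficiency can boost RhoA specifically in G2, which contributes only a small share of a growing flask's lysate. Keep them as your asynchronous reference, then add double-thymidine G1/S cultures and, as your priority, G2 cultures of both lines. Try about 9 µM RO-3306 for 16–20 hours, confirming arrest by DNA staining. Harvest right at the end, since your clone may start mitosis sooner once released. Compare clone with parent within each condition on three separate occasions. Examine every fraction, because the evidence for G2 comes from another cell type.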